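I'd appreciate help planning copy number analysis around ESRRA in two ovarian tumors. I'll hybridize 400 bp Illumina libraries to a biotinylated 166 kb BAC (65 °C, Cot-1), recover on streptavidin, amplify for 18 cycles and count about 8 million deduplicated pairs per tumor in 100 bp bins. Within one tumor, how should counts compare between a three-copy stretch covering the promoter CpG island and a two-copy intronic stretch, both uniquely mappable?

Copy number alone predicts 1.5 times as many pairs per bin in the three-copy stretch. That assumes a fragment from either stretch has the same chance of being counted. Suppose the analysis ends by calling the promoter normal or deleted, despite good enrichment, unique mapping and ample depth. None of those checks measures relative recovery, so the place to look is capture and amplification.

A CpG island is often around 65 to 80% GC, well above typical intronic sequence. Such fragments denature incompletely, form secondary structures and generally amplify less efficiently. Their capture at 65 °C can also differ, in either direction. Cot-1 suppresses repeats but does nothing to equalize these effects.

The bias needed is small. Recovering island fragments at two-thirds the intronic rate erases the gain entirely. Over 18 cycles, that requires an amplification factor only about 2% lower per cycle, while a 5% deficit leaves roughly 40% relative yield and an apparent ratio of 0.6. Severalfold losses are quite plausible for a CpG island. Deduplication softens amplification bias when most original molecules have been sequenced, but it cannot restore molecules that were never captured or read. With up to roughly 5,000 pairs per bin, counting noise is only a few percent, so a distorted profile would look precise. The second tumor would probably reproduce the same dip.

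Raw counts therefore should not be expected to show 3:2. The island will most likely fall short of that ratio, and may well read below the two-copy intron, although the exact value requires measurement. Normal diploid DNA should be taken through the same library preparation, capture and amplification, and each tumor bin divided by its normal counterpart. After scaling to a known two-copy region, the ratio should approach 1.5, or less with normal-cell admixture. Digital PCR validated for GC-rich targets can confirm the gain.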